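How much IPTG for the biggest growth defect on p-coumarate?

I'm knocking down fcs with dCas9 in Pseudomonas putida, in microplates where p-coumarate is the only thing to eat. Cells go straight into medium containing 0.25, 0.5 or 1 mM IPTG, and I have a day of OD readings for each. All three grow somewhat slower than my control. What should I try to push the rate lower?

Best answer: Change when you add it. Let the cells begin exponential growth uninduced, then pipette 20 µL of 2.5 mM IPTG into each 180 µL culture. Do this while blank-subtracted OD can still increase more than eightfold, since leftover Fcs takes roughly three doublings to fade.

Oddly, blocking an indispensable catabolic gene from inoculation can be less effective, and delaying can cut the slowest rate nearly in two. This isn't known to hold for every guide, so put both schedules on one plate. Compare minimum rolling slopes of ln(OD) before the plateau, because a whole-curve fit hides the delayed drop.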